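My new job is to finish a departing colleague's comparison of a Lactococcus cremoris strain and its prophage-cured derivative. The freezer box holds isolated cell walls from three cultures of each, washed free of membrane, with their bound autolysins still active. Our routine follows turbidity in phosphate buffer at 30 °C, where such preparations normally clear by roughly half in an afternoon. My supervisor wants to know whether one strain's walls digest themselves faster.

A parent and a cured derivative make me pause over conditions. With whole cells, I would cross detergent with temperature and pay particular attention to plain buffer at 37 °C. Intact cells can lyse too slowly at 30 °C to be told apart, and hurrying them with Triton X-100 can wipe out a difference that depends on the membrane.

These tubes contain isolated walls, though. There is no membrane whose contribution could be hidden, and the routine already gives plenty of clearing. The ordinary assay answers the question, so I'll use it.

1. I'll thaw all six preparations on ice, so that digestion doesn't get far before the first reading.
2. I'll suspend each in cold 50 mM potassium phosphate, pH 7.0, at an OD600 of about 0.7, dispersing any clumps.
3. I'll load triplicate wells and buffer blanks, interspersing the strains so that plate position favours neither, and cover the plate against evaporation.
4. I'll take a starting reading and then read every 15 minutes at 30 °C. The plate needs shaking before each reading, because settling fragments would distort the signal.
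5. After subtracting blanks, I'll calculate percentage clearing as 100 × (1 − ODt/OD0), where OD0 is the starting value and ODt is the value at time t.
6. I'll average the wells for each preparation and take the slope of the early, roughly straight part of its curve. That leaves three independent rates per strain.
7. I'll report the difference in mean rate with its confidence interval, and repeat the run on another day.

A reproducible gap would point to the walls or the enzymes bound to them, although this assay cannot separate those two. If the curves overlap, I'll report no detectable difference in wall self-digestion. Either conclusion will be about isolated walls, which is what I was asked to measure.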